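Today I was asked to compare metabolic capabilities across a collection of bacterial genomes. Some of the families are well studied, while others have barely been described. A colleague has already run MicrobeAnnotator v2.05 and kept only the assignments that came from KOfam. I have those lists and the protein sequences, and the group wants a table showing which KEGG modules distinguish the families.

What does the KOfam label actually guarantee? For profiles with no bit score threshold, it guarantees nothing, since this version lets even the weakest match through. Those calls could make absent pathways look complete.

So my first job is to pull every KO lacking a numeric threshold from the metadata of the release we used, and drop it from all the lists. If one matters, I'll score its training sequences against the profile and use their minimum as my cutoff. Otherwise, modules relying on it get labeled unassessed. Hits that meet ordinary thresholds stay.

The obscure families face the opposite problem, because their real enzymes may score too low. I'll need raw search output for the unannotated proteins. A protein earns a KO only if all its hits with e-values no greater than 1e-5 and at least half the threshold score agree. Then I'll rebuild the table from each protein's accepted hit with the smallest e-value.

Those rescue cutoffs have only computational support. I'll see which modules move and inspect alignments, domains and gene neighborhoods wherever a family difference hangs on one call.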